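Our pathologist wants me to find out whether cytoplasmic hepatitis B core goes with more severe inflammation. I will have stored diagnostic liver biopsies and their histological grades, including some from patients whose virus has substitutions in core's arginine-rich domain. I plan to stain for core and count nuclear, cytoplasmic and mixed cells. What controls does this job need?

Those substitutions make me think of Huh7 replicon experiments, where supplying polymerase on a second plasmid is said to shift mutant scores away from the nucleus in many cases. That concern depends on an experimenter adding helper. My material is patient tissue, and whatever polymerase it contains belongs to the infection I am describing. Ordinary staining controls and blinded counting are appropriate.

I will spread inflammation grades across staining batches, keeping retrieval and antibody constant. Each batch will contain core-positive tissue, uninfected liver and a negative reagent control. Someone else will code the slides, and I will choose fields by a fixed sampling rule, since visible infiltrates could otherwise draw my eye. A second reader will rescore a subset.

For each patient, I will divide mainly cytoplasmic hepatocytes by all core-positive hepatocytes, listing biopsies with no positive cells separately. I will put the variant cases through the same workflow as the others and compare that fraction across grades.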